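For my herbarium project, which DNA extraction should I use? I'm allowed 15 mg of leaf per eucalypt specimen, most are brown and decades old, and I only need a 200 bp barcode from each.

I'd use CTAB with PVP followed by a silica cleanup, which handles eucalypt phenolics while keeping short fragments. Try it on expendable material first.

1. Grind about 10 mg dry with steel beads, keeping 5 mg in reserve.
2. Wash the powder once or twice with 1 mL of sorbitol wash buffer (0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP).
3. Lyse for an hour at 60 °C in 700 µL of 2% CTAB buffer with 1.4 M NaCl, 2% PVP and 1% mercaptoethanol, using a fume hood.
4. Extract twice with chloroform and isoamyl alcohol (24:1).
5. Purify the aqueous phase on a PCR cleanup column, eluting in 30 to 50 µL.
6. Amplify neat and 1:10 extract with 0.4 µg/µL BSA for 40 cycles.

A plant column kit is easier for greener specimens or if you lack a hood. For the oldest or irreplaceable sheets, an ancient DNA protocol using PTB and DTT recovers very short fragments better. If 200 bp fails despite cleanup, try two overlapping amplicons of about 120 bp.

Work away from fresh plants and PCR products, with a blank in every batch. Standard barcodes often can't separate closely related eucalypts, so check your marker's resolution before cutting any leaves.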